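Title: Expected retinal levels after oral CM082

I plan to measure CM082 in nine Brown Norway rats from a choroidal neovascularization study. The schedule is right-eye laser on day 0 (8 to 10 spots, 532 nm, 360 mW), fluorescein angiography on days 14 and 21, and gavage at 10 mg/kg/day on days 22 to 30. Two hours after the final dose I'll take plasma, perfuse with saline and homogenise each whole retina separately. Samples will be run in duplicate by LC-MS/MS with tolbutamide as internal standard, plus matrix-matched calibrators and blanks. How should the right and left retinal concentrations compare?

The right and left retinas should have about the same concentration, with a right-to-left ratio near one, within ordinary dissection and assay scatter.

Oral dosing exposes both eyes to the same plasma concentrations, so a difference would need a local cause. The obvious candidate is the laser, which disrupts the outer blood-retina barrier and produces new vessels that may still leak at day 30. However, the affected area is very small. Allowing roughly 0.2 to 0.3 mm diameter per lesion, ten lesions cover about 0.3 to 0.7 mm² of a retina of roughly 50 mm², or around 1%. Even a fivefold excess at those sites would raise the whole-retina value by only about 5%.

For leakage to matter, the intact barrier would have to exclude the drug almost completely, so that entry through the lesions dominated. That is unlikely for a small, fairly lipophilic kinase inhibitor such as CM082, which should cross membranes by diffusion. The acute burn injury will also have had three weeks to settle before dosing begins, and saline perfusion removes most of the drug in retinal blood from both eyes.

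Analyse the nine rats as pairs, averaging the duplicates first, and report the right-to-left ratio with its confidence interval. The left retina gives you a direct measure of entry into an unlasered eye, and the right should closely match it.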